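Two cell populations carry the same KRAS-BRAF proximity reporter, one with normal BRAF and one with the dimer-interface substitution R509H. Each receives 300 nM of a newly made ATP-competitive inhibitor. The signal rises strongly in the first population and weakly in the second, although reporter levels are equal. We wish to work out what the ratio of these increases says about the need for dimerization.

A drug-induced signal depends on occupancy. In the simplest model, S = A × D/(D + K), where D is free drug, K its apparent dissociation constant, and A the saturated response. Therefore:

Smut/Swt = (Amut/Awt) × (D + Kwt)/(D + Kmut).

Blaming dimerization assumes the last factor equals one, yet R509H can raise K several-fold. So measure each compound on both purified domains by tracer displacement, using Ki = IC50/(1 + [tracer]/Kd) with each protein's tracer Kd. These values expose the confound but cannot correct cellular signals. Infer dependence only given equal affinity or demonstrated saturation, plus verified dimer loss.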